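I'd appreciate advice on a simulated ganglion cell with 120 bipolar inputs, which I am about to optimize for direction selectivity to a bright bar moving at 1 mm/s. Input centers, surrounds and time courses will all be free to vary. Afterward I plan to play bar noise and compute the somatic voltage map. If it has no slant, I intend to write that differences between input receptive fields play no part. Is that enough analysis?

You need maps of the bipolar inputs themselves. In such models, differing center sizes or surrounds produce direction selectivity while leaving no distinctive somatic feature, and center size performs almost as well as timing. An unslanted map wouldn't rule out inhibition either.

Save all 120 responses to bars oriented perpendicular to the preferred axis. For each, read kinetics at the center and width and surround at the response peak, then regress against position. Equalize each graded property in turn and rerun the motion stimulus. Base your statement on how much selectivity each change removes.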